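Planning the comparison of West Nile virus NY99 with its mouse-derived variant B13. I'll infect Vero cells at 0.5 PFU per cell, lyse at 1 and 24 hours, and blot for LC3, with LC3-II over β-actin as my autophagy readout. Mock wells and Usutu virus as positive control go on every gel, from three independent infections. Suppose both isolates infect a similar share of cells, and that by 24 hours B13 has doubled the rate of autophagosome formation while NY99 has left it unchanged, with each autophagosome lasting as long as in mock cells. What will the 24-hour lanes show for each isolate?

LC3-I is lipidated to LC3-II as autophagosomes form, and LC3-II is degraded or recycled as they mature and fuse with lysosomes. The faster-running LC3-II band therefore measures a standing pool, set roughly by formation rate multiplied by lifetime.

A stronger band could in general mean blocked breakdown, so I should ask whether that applies here. It would require autophagosomes to persist longer, and in this case their lifetime matches mock for both isolates. The band will therefore follow formation. Turnover typically takes tens of minutes to a few hours, so the pool should track the changed rate fairly closely. Similar shares of infected cells also mean that uninfected neighbours will not skew the comparison between isolates.

At 24 hours, the B13 lane should show a stronger LC3-II band, with an LC3-II to β-actin ratio roughly twice that of mock. If the doubling applies only to infected cells and some remain uninfected, the increase in the whole lysate will be somewhat smaller. The NY99 lane should look like mock, with its basal LC3-II band, and Usutu should be elevated as the positive control. Normalized to mock on each gel across the three infections, B13 should come out at up to about 2 and NY99 at about 1, reflecting the real difference in autophagosome formation.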